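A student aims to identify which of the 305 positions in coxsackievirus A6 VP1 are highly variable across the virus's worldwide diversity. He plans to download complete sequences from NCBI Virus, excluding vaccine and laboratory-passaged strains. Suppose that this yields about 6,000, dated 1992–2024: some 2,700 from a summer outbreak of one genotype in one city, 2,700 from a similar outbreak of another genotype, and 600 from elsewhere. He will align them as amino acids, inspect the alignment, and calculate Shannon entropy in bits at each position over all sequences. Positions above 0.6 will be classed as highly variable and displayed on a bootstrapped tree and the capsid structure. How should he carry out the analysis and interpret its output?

Entropy describes the sequences supplied, and these differ sharply from the worldwide diversity he wants to describe. Two outbreaks, each probably close to a single repeated sequence, carry 90% of the weight. That bias does not cancel across positions, because it favours whichever sites distinguish those two lineages.

A position with one residue in each outbreak will score about 1 bit, even if it changed only once in the virus's history. Conversely, suppose both outbreaks share a residue, while the other 600 sequences split equally among that residue and three others. That site has 2 bits of entropy in the wider sample but only about 0.5 overall, so it misses the threshold. Inspecting the alignment or bootstrapping the tree will not correct either result.

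As planned, his list would mostly show differences between the two outbreak strains and would miss many globally variable sites. He should rebalance before calculating entropy, by collapsing near-identical outbreak sequences using nucleotide similarity, then subsampling or weighting by genotype, country and year. Each outbreak should count as a few representatives, and the remaining 600 should be checked for clusters too. He can then repeat the calculation across subsamples, compare it with the 600 alone, and report positions that consistently exceed 0.6, treating that cutoff as a convention. Mapping these onto the tree will separate single lineage-defining changes from recurrent substitutions. The robust sites can go on the capsid structure, described as variable among sampled lineages, without implying immune selection from entropy alone.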